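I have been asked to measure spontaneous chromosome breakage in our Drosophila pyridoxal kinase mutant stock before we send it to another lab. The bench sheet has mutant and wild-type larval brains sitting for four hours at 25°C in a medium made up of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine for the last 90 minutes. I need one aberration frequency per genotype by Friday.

First I check the medium for added sugar. In 1% glucose, many dividing cells of this mutant keep their spindles through colchicine, and I would include 1.7 mM tyrosine to improve arrest. My medium is just saline and serum, so both genotypes should lose their spindles normally, and tyrosine is unnecessary.

I will follow the sheet as written, then give the hypotonic treatment, fix and score. For each brain I will calculate 100 × aberrations / metaphases, and then compare the genotypes directly.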